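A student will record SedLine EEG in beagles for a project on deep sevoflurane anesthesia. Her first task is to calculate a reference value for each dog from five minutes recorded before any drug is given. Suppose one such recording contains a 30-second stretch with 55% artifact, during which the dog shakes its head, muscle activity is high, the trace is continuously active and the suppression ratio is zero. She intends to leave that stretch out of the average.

A high artifact percentage on SedLine can accompany either movement or heavily suppressed EEG in a dog, so its meaning depends on what the other signals show.

Question 1. When can leaving out flagged stretches distort a result?

Answer. It can do so when anesthesia is deep enough to cause heavy suppression. The monitor can flag nearly flat EEG while the muscles are quiet, and exclusion on artifact alone can then erase the deepest periods. Heavy suppression can also occur with low artifact. That is why the raw trace, suppression ratio and muscle activity are read together wherever such depth is possible.

Question 2. Does that concern apply to these 30 seconds?

Answer. No. The dog has received no anesthetic and is shaking its head. Its muscle activity is high, its trace has no flat periods and its suppression ratio is zero. This is ordinary movement contamination, and there is no deep period to lose. The size of the reading is no surprise, since artifact can peak while a dog is awake. The sevoflurane to be given later has no bearing on this stretch, and keeping it would mix muscle and motion signals into her reference value.

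Question 3. How should she calculate the reference value?

Answer. She should first mark the beginning and end of the contaminated stretch and log head shaking as the reason for exclusion. Next, she should confirm that the shaking has not loosened an electrode, and remove any further time affected by a confirmed fault. She should then apply the same movement rule to the rest of this recording and to every other dog's baseline, noting how much usable time remains. Finally, she should average the quiet stretches for each dog, leaving out the 30 seconds just as she intended.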